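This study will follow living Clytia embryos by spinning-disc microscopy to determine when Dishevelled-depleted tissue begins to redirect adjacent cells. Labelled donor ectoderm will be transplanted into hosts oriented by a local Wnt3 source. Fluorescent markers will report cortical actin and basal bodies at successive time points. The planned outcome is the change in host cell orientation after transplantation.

A transplant that fails to merge with the epithelium can become an aboral pole and turn distant cells, whatever its donor received. Turning after surgery will therefore not suffice as evidence.

**Eligibility.** Embryos will be mounted uncompressed. At each time point, an assessor blind to basal bodies will inspect three-dimensional actin reconstructions for protrusion, rosettes, or smooth borders encircled by elongated cells, relative to unoperated ectoderm. Any of these signs will send the embryo to a separate analysis. We will report their frequency in knockdown and matched control arms, since depletion may impair healing.

**Measurement.** Orientation will be atan2(Δy, Δx) from apical centroid to basal body, with offsets under 1 µm tallied as unpolarised. Each embryo will contribute one circular mean and spread for the transplant and for each adjoining sector per time point.

**Decision.** Aboral reversal with normal oral and lateral sectors, absent from controls, will support a core polarity role. Because this signature rests on few embryos, we will verify it in injected mosaics. Negative results near the Wnt3 source will count as uninformative, since proximity can mask reversal.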